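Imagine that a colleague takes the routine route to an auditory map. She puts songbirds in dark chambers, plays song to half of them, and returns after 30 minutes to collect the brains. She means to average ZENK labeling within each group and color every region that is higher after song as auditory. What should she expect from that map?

She should expect a map that is right about the main auditory areas and possibly wrong elsewhere. Her comparison correctly picks out NCM, caudal mesopallium, L1 and L3. But darkness does not ensure that a listener stays put. Song can provoke hopping, which induces ZENK around the anterior song nuclei, lateral to HVC and RA, and in somatosensory areas and the cerebellum. With no record of behavior, she would give all of these the same color.

Erasing those areas afterward is no repair, since parts of the posterior lateral nidopallium and neighboring ventral mesopallium respond to both sound and movement.

She needs infrared footage of both groups, scored against a common stillness criterion before anyone sees the sections. She could lose half or more of her listeners, though that figure comes from an informal observation of male zebra finches in one setup. Filming about eight of her own birds with and without song will give a better guide.

She should budget from that pilot, analyze movers apart, and color only regions where awake, still listeners exceed still controls.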